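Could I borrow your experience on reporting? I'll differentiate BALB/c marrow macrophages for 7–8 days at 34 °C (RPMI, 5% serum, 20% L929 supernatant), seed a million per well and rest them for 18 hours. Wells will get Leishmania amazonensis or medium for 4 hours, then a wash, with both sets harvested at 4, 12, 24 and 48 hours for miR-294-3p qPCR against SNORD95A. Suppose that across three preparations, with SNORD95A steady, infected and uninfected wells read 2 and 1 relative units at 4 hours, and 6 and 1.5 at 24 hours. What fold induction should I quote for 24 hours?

Let's put the two rates of change side by side. Between 4 and 24 hours, uninfected wells rise from 1 to 1.5, while infected wells rise from 2 to 6. So time in culture, or the wash, does move the baseline. Could that explain the response? The controls would have to climb to 6, and they reach only 1.5. Since both sets share the same handling and harvest times, we account for that drift by dividing by the matched control.

Next we check whether the measurement could distort the ratio. A million macrophages should yield roughly several micrograms of RNA, ample for the assay. Parasite RNA adds to the total, but it dilutes the host microRNA and SNORD95A equally, and the steady SNORD95A suggests that dilution is small. With near-doubling efficiency, our infection effect is about two cycles, against about 0.6 cycle of baseline drift. A reference shift big enough to create that effect would have been obvious.

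Now we choose the denominator. Dividing 6 by 1 gives sixfold, which mixes infection with time in culture. Dividing 6 by 2 gives threefold, which describes the change within infected wells. Dividing 6 by 1.5 isolates the effect of infection at that harvest.

We should quote fourfold induction at 24 hours relative to time-matched uninfected macrophages, normalized to SNORD95A. The corresponding value at 4 hours is twofold, and plotting both groups will show the modest baseline rise.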